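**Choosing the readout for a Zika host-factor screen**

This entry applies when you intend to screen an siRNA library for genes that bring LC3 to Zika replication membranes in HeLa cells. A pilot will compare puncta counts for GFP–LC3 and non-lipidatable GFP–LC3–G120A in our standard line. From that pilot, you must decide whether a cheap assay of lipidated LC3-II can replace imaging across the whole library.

The customary approach is to see a diffuse mutant, infer that recruitment needs lipidation, and screen on LC3-II. That inference fails with Zika in HeLa cells. G120A gives very few puncta in the wild type, but both reporters give puncta in infected ATG5 knockouts, which make no LC3-II. Build the knockout into the first pilot, or you could spend the library measuring the wrong process.

1. **Blot the knockout after 50 μM chloroquine.** LC3-II must be absent. The drug makes it accumulate, exposing any residual lipidation.
2. **Put each reporter separately into knockout and parental cells at equal levels.** This is the essential step, because the knockout shows what the parent hides. Unequal expression would distort the counts.
3. **Prepare mock, Zika and two-hour starvation wells for every pairing.** Starvation should raise puncta only in the parent carrying normal GFP–LC3, which shows that the assay can recognize a lipidation-dependent response.
4. **Count puncta per cell and deduct the matching mock value.** Resting counts can differ by line and reporter, so a shared baseline would mislead.
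5. **Co-stain for NS4B and p62.** NS4B locates the viral membranes. The p62 stain helps identify aggregates, since this protein accumulates in knockouts and binds G120A.
6. **Blot saponin-extracted parental cells, with and without infection, for LC3 and a membrane loading control.** An increase in retained LC3-I supports lipidation-independent recruitment in the cells you will actually screen.
7. **Choose the readout.** When both reporters reach NS4B-positive membranes in the knockout, reject LC3-II as a substitute and screen by imaging LC3 at those membranes.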